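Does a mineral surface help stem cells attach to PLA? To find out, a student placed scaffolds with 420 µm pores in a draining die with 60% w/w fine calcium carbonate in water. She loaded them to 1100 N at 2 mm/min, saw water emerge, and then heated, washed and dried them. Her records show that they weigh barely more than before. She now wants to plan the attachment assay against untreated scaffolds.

**1. Can these scaffolds answer her question?**

Probably not. They carry so little mineral that she would be comparing nearly identical surfaces.

**2. Why were full force and wide pores insufficient?**

Infiltration depends on plunger speed. Slow loading probably drains the slurry, stiffening it before it enters.

**3. What should she do before seeding?**

She should remake them at 100–200 mm/min, directly to the same force. Because the evidence for that range is preliminary, she should confirm that mass gain rises and that a cut scaffold is coated inside.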